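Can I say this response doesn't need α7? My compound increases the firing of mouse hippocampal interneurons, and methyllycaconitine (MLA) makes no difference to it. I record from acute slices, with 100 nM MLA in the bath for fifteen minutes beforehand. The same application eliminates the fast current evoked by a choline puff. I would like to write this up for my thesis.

Yes, that argues against a need for α7 channel activation in your preparation. Negative MLA results become doubtful when the drug is given systemically and must cross into the brain, where it may leave over four fifths of the receptors free. Labs disagree about that shortfall, so anyone injecting it should check brain occupancy and choose their blocker accordingly. You bathed slices in it, so the blood-brain barrier never stood in the way, and losing the choline current shows that the block worked. Keep MLA, show that control, and report your conclusion as usual.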